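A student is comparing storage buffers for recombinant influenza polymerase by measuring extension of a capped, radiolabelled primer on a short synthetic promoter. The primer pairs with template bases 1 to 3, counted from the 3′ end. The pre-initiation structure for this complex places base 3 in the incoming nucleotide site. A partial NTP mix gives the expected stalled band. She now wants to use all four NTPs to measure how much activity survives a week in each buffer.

The useful overlap of a short primer depends on where the polymerase seats its template.

**1. When can completing the nucleotide mix erase a product?**

This can happen when the template end is held rigidly and the primer pairs beyond the base in the +1, or incoming nucleotide, site. The NTP matching that base probably outcompetes the poorly seated primer, even if no unprimed RNA appears.

**2. Does her primer meet that condition?**

It does not. Base 3 occupies +1 in her complex, and her primer ends directly opposite it. Influenza polymerase readily uses capped primers with this ending, so she has no reason to shorten the overlap.

**3. How should she compare the buffers?**

She should proceed with her present primer and all four NTPs. She should use equal amounts of enzyme, match the final reaction conditions and sample while product still accumulates linearly. After subtracting a no-enzyme background, she can divide each stored sample's rate by the rate of fresh enzyme and compare the retained activity across replicate aliquots.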